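The same tag on a full-length protein and its truncation does not necessarily cancel out. In at least one basic DNA-binding enzyme, deleting the C-terminal helix-turn-helix domain weakens binding to short DNA about sixfold when both proteins carry an N-terminal Twin-Strep tag with an enterokinase site. Untagged, the truncation binds a 20 bp duplex at least as tightly as full-length protein. Comparing only the tagged pair makes the domain look required for tight binding that the rest of the protein can supply on short DNA. The tag could obstruct a second binding surface or act through its charge, but both explanations are unproven.

Removing the tag is not enough, because the result also depends on the probe. Full-length protein binds longer duplexes more tightly and the truncation does not, so the untagged truncation is about twofold weaker than full-length protein at 40 bp and fivefold weaker at 60 bp. Longer DNA could allow more contacts, but this is unproven, and DNA sequence or distance to the fluorescent dye could be responsible.

1. By default, compare both proteins untagged, purified identically and free of carried-over nucleic acid.
2. Titrate both against several DNA lengths. For fluorescence anisotropy, use 1 nM labelled duplexes of 20, 40 and 60 bp, allowing that other proteins may need other lengths.
3. In cells, compare both proteins as N-terminal and as C-terminal fusions. In an overexpressed, deregulated form of this enzyme, the deletion removes a histone-associated modification signal with N-terminal GFP but leaves it unchanged with C-terminal GFP. Such disagreement does not tell you which fusion reflects the native protein.
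4. If you need to rely on tagged binding data, cleave the tag from half of each preparation, confirm complete cleavage, and mock-treat the rest. Titrate all four samples against one short and one long duplex, and divide the truncation's dissociation constant by that of the matching full-length protein. If cleavage leaves this ratio unchanged within error on both duplexes, keep the tagged comparison. If the ratio changes, use the untagged results.
5. Test function even when binding survives. Despite binding 20 bp DNA well, this truncation is about fivefold slower at DNA-stimulated removal of AMP from its substrate.

Tag dependence holds for both purified binding and cellular activity in this enzyme. Lengthening DNA beyond 20 bp does not further stimulate its activity at DNA concentrations far above the dissociation constant. For other proteins and sequence-specific sites these effects are unproven, so run the same comparisons. Attribute a binding defect to the deletion only if it survives removing or moving the tag, and state the DNA lengths at which it does.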